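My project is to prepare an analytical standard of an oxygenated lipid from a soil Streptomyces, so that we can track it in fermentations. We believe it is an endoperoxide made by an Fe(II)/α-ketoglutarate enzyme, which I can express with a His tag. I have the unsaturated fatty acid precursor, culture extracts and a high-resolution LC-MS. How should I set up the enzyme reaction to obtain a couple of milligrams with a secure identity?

Most people would add plenty of ferrous iron and optimize for conversion. That risks bottling the wrong standard, because Fe(II) outside the active site can convert an endoperoxide into an isomer that weighs the same. Begin with only the iron your protein already holds. The support for this is narrow and comes from fungal work, so let small reactions settle it for your system.

1. Keep chelators out of all purification buffers.
2. Make the primary reaction, with no iron added, from Tris-HCl (50 mM, pH 7.5), precursor (250 µM), α-ketoglutarate (2.5 mM), ascorbate (4 mM) and enzyme (about 10 µM). Hold it at 30 °C, sampling early and at 2.5 hours.
3. Give a second, otherwise identical reaction 100 µM FeSO₄.
4. Check the cofactors by adding 1 mM EDTA to a third and withholding α-ketoglutarate from a fourth. An enzyme that works unsupplemented may still need metal, and EDTA may fail to remove firmly bound iron.
5. Use an acid-free quench, such as cold methanol, to protect sensitive products.
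6. Inspect each candidate mass, including the precursor plus 31.990 Da for two oxygens and plus 47.985 Da for three. If iron causes one peak to give way to another at the same mass, regard the newcomer as a possible artifact. Ideally, match retention time to the lipid that builds up in a strain lacking the next pathway step.
7. Make your batch under the condition that keeps that product intact, even if conversion is lower. Incubate a trace with Fe(II) and ascorbate, without enzyme, to check for the isomer.
8. Pair NMR, which reveals the peroxide only indirectly, with hydrogenolysis on palladium on carbon. Opening the bridge adds 2.016 Da. Any remaining double bonds may also be reduced, and rearrangement can make the mixture uninterpretable.

No turnover in the primary reaction may mean the protein lacks its metal. In that case, reconstitute with iron and desalt, or add iron gradually to around one per enzyme, choosing the amount that gives the right product. Matching products in the first two reactions mean you can use the usual supplement.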